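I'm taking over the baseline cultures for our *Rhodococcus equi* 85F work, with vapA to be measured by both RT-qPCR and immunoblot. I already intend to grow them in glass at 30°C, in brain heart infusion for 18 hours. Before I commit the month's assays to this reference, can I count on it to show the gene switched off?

Yes, I can rely on it under these conditions. In glass at 30°C, VapA protein is undetectable and the mRNA sits roughly 200-fold below its 37°C level. That leaves some transcript, so a late qPCR signal won't mean the baseline has failed.

What I'm avoiding is induction by certain disposable tubes, which affects 85F too. Strongly inducing polypropylene can put about 70 times more vapA message into a 30°C reference, leaving only around a threefold gap to warm glass. The trigger is still an open question, but glass works without my having to identify it.

My routine will be as follows.

1. I'll raise the overnight starter in glass as well, at 30°C and pH 7.
2. I'll dilute it to OD600 0.1 in glass tubes containing 3 mL of brain heart infusion.
3. I'll incubate the references at 30°C and 200 rpm for 18 hours, with a matching tube at 37°C to show that both assays detect expression.
4. I'll harvest them together, normalize the qPCR to stable reference genes, and load equal cell amounts on the gel. Killed samples can go into plastic.
5. I'll put "glass" in every culture step of the written method, so nobody covering for me makes a convenient swap.

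What if we run short? PTFE tubes and autoclaved Snap Caps give no detectable VapA at 30°C, but their equivalence to glass for mRNA is unproven, and I need both readouts. I would first have to divide a starter among at least three candidate tubes and three glass ones at 30°C, add a 37°C glass control, and compare them in both assays at 18 hours. Even after a pass, I'd keep glass in each run.

It's simpler to reserve enough glass tubes for the month, so I'll do that and proceed.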